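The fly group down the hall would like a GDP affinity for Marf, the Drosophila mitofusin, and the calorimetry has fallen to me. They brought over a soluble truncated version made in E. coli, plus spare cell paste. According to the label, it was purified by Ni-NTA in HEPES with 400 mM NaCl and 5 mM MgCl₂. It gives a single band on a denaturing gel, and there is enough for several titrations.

A clean band tells me nothing about what is sitting in the binding pocket. Human MFN2 made in this buffer hangs on to nucleotide from its host and is predominantly dimeric before anything is added. If Marf shares that habit, titrating it directly would probe only the vacant fraction and understate the stoichiometry. I can't assume it does, since MFN1 is fine in the same buffer and the fix is established only for truncated human MFN2.

So I'll begin by denaturing a little and checking for GDP and GTP by ion-pair HPLC at 254 nm, with light scattering on an intact portion. If it is empty monomer, I can use it.

Otherwise I go back to the paste and change two things together. Magnesium comes out, and NaCl goes up to 1 M for lysis and nickel chromatography, then 800 mM for dialysis overnight. The protein meets magnesium again only when I gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. Some GTPases tolerate being empty poorly, so I'll look for aggregation and repeat the HPLC before loading the calorimeter.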